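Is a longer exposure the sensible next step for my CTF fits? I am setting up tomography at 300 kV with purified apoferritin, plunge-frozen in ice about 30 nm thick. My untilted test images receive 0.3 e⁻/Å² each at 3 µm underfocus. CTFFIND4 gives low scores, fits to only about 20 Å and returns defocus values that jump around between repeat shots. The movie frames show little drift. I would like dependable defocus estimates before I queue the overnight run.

Most people would turn up the exposure first, and here that is the right move.

It disappoints on FIB-milled lamellae already receiving about 1–9 e⁻/Å² per untilted image. There, added dose mainly lifts the score, while the fit limit follows thickness, probably because of the defocus range within the slab. Thinner milling is then the thing to try.

Your ice is only 30 nm thick, so that range is negligible at these resolutions. At 0.3 e⁻/Å², the rings are most likely just buried in shot noise.

Take test images at 1, 2 and 3 e⁻/Å² on fresh holes with similar ice, keeping the defocus setting fixed. Inspect the rings and the fitted resolution, and check that repeat shots agree on defocus. Then choose an exposure that gives stable estimates within your total budget. For example, 3° steps over ±60° make 41 images, which at 3 e⁻/Å² each total 123 e⁻/Å². Run one complete series to check the high tilts, and then start your queue.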